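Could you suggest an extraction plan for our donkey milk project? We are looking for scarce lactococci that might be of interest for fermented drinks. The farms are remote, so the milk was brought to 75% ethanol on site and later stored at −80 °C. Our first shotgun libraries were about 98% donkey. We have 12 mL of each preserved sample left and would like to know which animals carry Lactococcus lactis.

Such libraries arise when DNA from the animal's cells is extracted along with a tiny amount from bacteria. Sequencing them more deeply mostly buys more donkey reads.

Begin with selective host lysis, which can work even after ethanol storage. Spin 4 mL of thawed, mixed sample at 16,000 × g, remove the liquid completely, and take up the pellet in 200 µL of PBS. Run HostZERO, completing depletion before 3 minutes of bead beating at 50 Hz in a precooled mill. If the DNA is under 2 ng/µL, put 50 µL into TruSeq Nano. Verify Kraken2 assignments with BLAST.

Support for this comes from a single Gram-negative species, so check it for lactococci first. Compare depleted and undepleted portions, with unspiked milk and milk spiked before adding ethanol. Proceed if Lactococcus reads per million climb and clearly exceed background.

Sequence each kit's blank before believing any accompanying rise in Pseudomonadaceae. Retain untreated material if you will also screen for resistance genes, which depletion can reduce.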